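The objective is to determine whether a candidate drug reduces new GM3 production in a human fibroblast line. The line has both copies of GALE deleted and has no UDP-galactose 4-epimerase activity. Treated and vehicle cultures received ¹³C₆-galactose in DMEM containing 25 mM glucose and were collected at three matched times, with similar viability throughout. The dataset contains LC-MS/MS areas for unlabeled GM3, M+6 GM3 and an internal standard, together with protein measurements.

M+6 GM3 will be the endpoint. In ordinary fibroblasts, this would miss over two thirds of labeled GM3, because epimerization labels UDP-glucose and shifts most product to M+12. This line lacks the epimerase, so that route is closed and only GM3's single galactose should carry label. The cultures also stayed in 25 mM glucose, so the poor labeling reported under glucose restriction is not a concern.

We will normalize M+6 areas to internal standard and protein, then report treated-to-vehicle ratios at each time as relative incorporation.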